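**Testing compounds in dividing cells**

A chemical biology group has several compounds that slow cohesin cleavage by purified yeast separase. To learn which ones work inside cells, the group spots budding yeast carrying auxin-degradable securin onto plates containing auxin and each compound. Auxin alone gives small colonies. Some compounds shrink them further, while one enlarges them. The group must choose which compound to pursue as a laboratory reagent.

Choosing the strongest growth inhibitor assumes that these cells are short of separase activity. Yet incomplete securin removal can leave them with too much, so a moderate dose of a real inhibitor may improve growth. A securin deletion is no substitute, because changing separase in either direction can aggravate it.

Establish the direction before ranking compounds. Compare centromeric wild-type ESP1 with empty vector in the degron strain at 25°C, with and without 500 µM indole-3-acetic acid. Adjust auxin until control growth is poor but measurable. If extra separase reduces growth, pursue compounds that rescue. If it improves growth, this reversed reading does not apply, and if it changes nothing, the assay cannot assign direction.

Test a range of doses, since strong inhibition of an essential enzyme will stop growth anyway. Also measure residual securin, because blocking auxin uptake or degradation would rescue too.

The reasoning comes from phosphosite alleles in one strain background, and its extension to compounds needs checking. Image spindles to see whether a rescuing compound also reduces premature elongation.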